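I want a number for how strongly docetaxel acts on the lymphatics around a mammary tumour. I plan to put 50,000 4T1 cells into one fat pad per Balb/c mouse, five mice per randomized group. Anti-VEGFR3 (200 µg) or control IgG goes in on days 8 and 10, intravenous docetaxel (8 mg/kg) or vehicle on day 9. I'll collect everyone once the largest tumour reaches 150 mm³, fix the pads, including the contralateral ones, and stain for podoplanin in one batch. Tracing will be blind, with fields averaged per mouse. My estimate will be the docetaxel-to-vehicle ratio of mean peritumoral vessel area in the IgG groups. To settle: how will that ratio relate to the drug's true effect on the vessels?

The ratio compares randomized groups harvested on the same day, so the main question is whether anything besides a vessel response could separate them. Tumour size is the obvious candidate. If docetaxel slows growth, smaller tumours could supply less lymphangiogenic signal and less fluid load, reducing vessel area without any direct action on the endothelium.

For this to matter, the groups would need substantially different tumour sizes, and vessel area would need to depend steeply on size. A single 8 mg/kg dose is modest treatment for fast-growing 4T1, and the 150 mm³ limit probably leaves only several days to a week for divergence. As a rough illustration, a 20% volume deficit is only a 7% difference in diameter. If vessel area scaled with diameter, a true ratio of 1.5 would read about 1.4, a shift probably smaller than the sampling uncertainty with five mice. Any such change is also a consequence of the drug, and so belongs to its total effect.

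A second concern is that podoplanin also marks ductal myoepithelium and some tumour-associated fibroblasts. These would distort an automated measure of stained area, but tracing thin-walled, lumen-bearing vessels excludes most of them. Ducts have a recognizable epithelial lining, and fibroblasts do not form comparable lumens. Residual misclassification is unlikely to create or erase a substantial effect.

The ratio should therefore be a reasonable, approximately unbiased estimate of docetaxel's effect on peritumoral lymphatic area at this dose and time, limited mainly by variation between mice. It should be reported with its confidence interval and the harvest tumour volumes, without dividing by volume. It includes effects relayed through tumour and stromal cells, while the anti-VEGFR3 groups test dependence on that receptor and the contralateral pads indicate whether the response requires a nearby tumour.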